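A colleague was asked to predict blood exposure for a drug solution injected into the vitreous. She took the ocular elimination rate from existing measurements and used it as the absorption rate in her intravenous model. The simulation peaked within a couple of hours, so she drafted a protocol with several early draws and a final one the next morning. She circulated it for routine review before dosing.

Her schedule could miss the maximum entirely. It assumes that drug lost from the vitreous reaches blood immediately, yet an intervening step can take nearly as long again. She should keep her simulation and add one with a transit compartment emptying at roughly the vitreal rate. Reports conflict and some drugs do peak early, so she must check by sampling frequently from the first hour through three vitreal half-lives, with a tail to six. She should then estimate the transit rate from those plasma samples, leaving the ocular and systemic rates unchanged.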